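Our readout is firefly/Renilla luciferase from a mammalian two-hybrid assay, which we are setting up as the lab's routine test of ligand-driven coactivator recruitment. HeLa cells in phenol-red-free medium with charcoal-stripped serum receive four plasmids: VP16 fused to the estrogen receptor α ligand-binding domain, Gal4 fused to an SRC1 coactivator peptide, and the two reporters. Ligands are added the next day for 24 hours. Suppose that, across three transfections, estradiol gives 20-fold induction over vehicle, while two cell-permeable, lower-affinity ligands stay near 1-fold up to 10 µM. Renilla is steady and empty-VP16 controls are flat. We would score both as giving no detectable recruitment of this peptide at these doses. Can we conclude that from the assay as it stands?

The 20-fold response to estradiol tells me that both fusions are made, can interact and can drive the reporter. Flat empty-VP16 controls tie that response to the receptor, and steady Renilla argues against toxicity. What I need to work out is whether a weaker ligand could recruit the peptide and still read 1-fold.

Could the ligand run out? Taking half a millilitre of medium, 10 µM is 5 nmol. Even 100,000 cells with a million receptors each would hold under 0.2 pmol of receptor, so ligand is in excess by more than ten thousandfold. Serum binding or metabolism over 24 hours could lower the free concentration, and a very weak ligand might never fill the receptor. That would matter if I were claiming that the occupied receptor cannot bind SRC1, but the score refers only to the doses applied in this assay.

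Could the baseline hide a response? Residual estrogen would raise it, but the medium is phenol-red-free, the serum is stripped, and there is demonstrably 20-fold headroom. A doubling would be only 1/19, or about 5%, of the estradiol increment. Estradiol might saturate the reporter, so I cannot equate that with 5% of its recruitment, but compression at the top would not erase a response at the bottom. Interactions too weak or brief to drive transcription are covered by the word "detectable".

Could the ligands be too slow? They enter cells, and even a modest on-rate of 10,000 per molar per second gives binding within minutes at 1 µM free ligand. Lower affinity often means faster release, but with ligand continuously present, the receptor refills throughout the day of reporter accumulation.

Could they inhibit firefly luciferase while sparing Renilla? Inhibition alone would push the ratio below 1. To conceal real recruitment, it would have to cancel the induction almost exactly across the doses, for both compounds. That is too contrived to justify another control.

The ligands might be antagonists, bind too little or prefer other coactivators, and the proposed statement would be true in each case. So yes, given these results, I would use the assay as it stands and score both as giving no detectable recruitment of this SRC1 peptide at up to 10 µM.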